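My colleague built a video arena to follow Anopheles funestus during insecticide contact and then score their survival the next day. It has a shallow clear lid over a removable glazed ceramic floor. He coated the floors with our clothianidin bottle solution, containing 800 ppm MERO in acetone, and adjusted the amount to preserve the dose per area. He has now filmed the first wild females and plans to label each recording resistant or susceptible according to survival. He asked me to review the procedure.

The arithmetic is sound, but those labels would be unreliable. Equal doses per area work reasonably for insecticides delivered in plain acetone. This floor is effectively a glazed tile, where compounds needing MERO can be around 10 to 200 times less potent. Even fully susceptible females would probably survive his coating.

He should settle the adjuvant before adjusting the insecticide, since extra MERO strengthens clothianidin much more on tiles than in bottles. I recommend starting at 2000 ppm, with MERO-only floors to establish tolerance. That change alone is unlikely to close the gap.

Next he should expose a susceptible colony in the arena to a fivefold series spanning 500 to about 0.006 mg/m². The range must be broad because the evidence is narrow and may not carry over to his species. After filling in the transition and confirming nearly complete mortality on separately prepared floors, he can adopt twice the LC99.9 provisionally. Coating volume, MERO and timings must then stay unchanged. New recordings need concurrent susceptible controls, and resistance claims need standard bottles.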